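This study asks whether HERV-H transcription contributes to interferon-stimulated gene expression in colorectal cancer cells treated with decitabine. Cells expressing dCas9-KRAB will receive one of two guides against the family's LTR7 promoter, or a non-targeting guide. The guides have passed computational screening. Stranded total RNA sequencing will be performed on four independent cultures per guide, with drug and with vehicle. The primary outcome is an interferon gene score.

Before interpreting the score, we will establish which endogenous retrovirus families decreased. Confirming HERV-H repression alone could overstate its contribution, because reduced interferon or NF-κB activity might quiet promoters that neither guide binds. Evidence for such spread is sparse and comes from hairpins, so we will test for it directly.

1. We will count reads by family, retaining multimapping reads and separating the strands. Libraries will be checked for genomic DNA and normalized to host genes.
2. Every family adequately expressed in control cells under either treatment will be analyzed, whatever its similarity to HERV-H.
3. Each guide will be compared with the non-targeting guide within each treatment. The remaining fraction is 2^(log2 fold change).
4. We define a meaningful drop as 25%, so a family counts as spared only when its lower 95% confidence limit exceeds 0.75.

If other families decrease, any fall in the score will be attributed to reduced expression of several families following HERV-H targeting. Otherwise, specificity will be claimed only among families shown to be spared. Concordant guides will not exclude feedback, since both would trigger it.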